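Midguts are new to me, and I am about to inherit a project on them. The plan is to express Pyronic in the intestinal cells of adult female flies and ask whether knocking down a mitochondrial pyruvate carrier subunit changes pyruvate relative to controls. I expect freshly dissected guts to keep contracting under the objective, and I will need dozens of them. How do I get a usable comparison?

My instinct is to image live and fight the movement, but I should not assume that fixation wipes out the signal. Pyronic still reports genotype differences in briefly cold-fixed mushroom bodies of adult males. Female guts are untested, so I will borrow that protocol and first check it with pyruvate.

I will bathe fresh guts in PBS with or without pyruvate for 20 minutes, starting with the 40 mM used for lactate checks. Then I will fix them in ice-cold 4% paraformaldehyde for 30 to 45 minutes and mount them. Exciting at 458 nm, I will simultaneously collect 480–500 nm for donor, 525–545 nm for acceptor and 595–615 nm for autofluorescence. After linear unmixing of background and autofluorescence, I will average YFP/CFP in a 1 μm slice of one consistent gut region.

Binding reduces FRET, so pyruvate should lower the ratio. If it does not, I will image live. If it does, I will fix knockdown and matched control guts identically and report their relative difference in fixed tissue.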